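A bright green spot at the tip of a cilium can mark where an overproduced mutant kinase, fused to GFP, piles up. It looks like faulty transport. But change the tag and the spot disappears, possibly because GFP was sticking to itself.

Similarly, extra copies of a yeast gene can rescue a defect only when its protein carries a foreign tail, whether from the cloning vector or a detection tag. The mechanism is unknown, but the altered end is responsible. In both cases, we credit the protein with behaviour that depends on an appendage.

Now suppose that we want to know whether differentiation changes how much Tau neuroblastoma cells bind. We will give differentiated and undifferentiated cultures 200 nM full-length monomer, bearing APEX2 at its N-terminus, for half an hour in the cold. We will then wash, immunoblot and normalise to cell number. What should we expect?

Again an extended protein substitutes for the native one, and may make different contacts. APEX2 is our appendage, and surface binding our behaviour. Those earlier additions created an effect, but this one happens to remove one. Expect both cultures to read near background, concealing any real difference.

A bulky enzyme at Tau's N-terminus can wipe out binding although the heparin-binding repeats remain, probably by shielding a binding region at that end. So we move the enzyme to the C-terminus. First titrate both orientations and free APEX2 at matched molarity around 200 nM, and subtract the free enzyme signal. Then compare the cultures using the fusion that binds dose-dependently.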